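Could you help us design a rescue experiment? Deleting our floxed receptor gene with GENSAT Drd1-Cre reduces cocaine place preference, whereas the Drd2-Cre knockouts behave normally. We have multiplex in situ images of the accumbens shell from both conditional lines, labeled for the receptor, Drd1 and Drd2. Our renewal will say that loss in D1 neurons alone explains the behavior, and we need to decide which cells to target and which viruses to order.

First establish which cells need rescuing. Your Drd1 driver can also deplete the mRNA in most shell D2 neurons, though whether this generalizes across genes is unknown.

Repeat the staining with Cre-negative mice and germline nulls alongside, since deleted-exon probes can leave about a fifth of null cells looking positive. Using positive fractions, estimate each population's retention as (conditional − null)/(Cre-negative − null).

If only D1 retention collapses, target D1 cells. If both collapse, the behavior could require combined loss, despite your normal Drd2-Cre mice. In that case, test adult D1-restricted deletion, validated identically, before making the claim.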